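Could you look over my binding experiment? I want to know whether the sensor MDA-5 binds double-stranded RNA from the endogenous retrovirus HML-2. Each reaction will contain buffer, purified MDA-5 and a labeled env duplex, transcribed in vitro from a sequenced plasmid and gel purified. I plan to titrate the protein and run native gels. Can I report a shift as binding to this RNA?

Yes. Attribution gets difficult when HML-2 is silenced in cells: in THP1, an shRNA pool predicted to be specific lowers other retroviral families too, so those need measuring before HML-2 gets the credit. Your tubes contain one defined RNA, with no shRNAs and no other families whose levels could change.

Keep the RNA concentration fixed, include a lane without protein, and plot the fraction shifted against MDA-5 concentration. Run the titration as planned, and report a reproducible, protein-dependent shift as binding to your HML-2 duplex.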